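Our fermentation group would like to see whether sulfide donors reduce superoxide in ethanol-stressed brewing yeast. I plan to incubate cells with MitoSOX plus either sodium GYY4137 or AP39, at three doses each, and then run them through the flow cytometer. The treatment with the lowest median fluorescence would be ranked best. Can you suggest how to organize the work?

Begin with a plate-reader run that contains no yeast, because your ranking would reward any treatment that disables the dye. On worm agar, 100 µM GYY4137 can quench 10 µM MitoSOX, whereas AP39 shows no quenching at the far lower doses of 100 pM and 100 nM. Neither finding settles what happens in your medium or at other doses.

For every donor and dose, prepare wells with and without MitoSOX, along with the same pair for vehicle. Include the ethanol, and keep your intended order of addition and incubation time. Take the difference within each pair. If the vehicle difference is too small to measure well, apply the same oxidation to all dye wells. Any treatment with a lower difference than vehicle counts as interfering.

Treatments that pass can go to the cytometer as planned, with near-background results confirmed another way. For those that fail, try washing the treated yeast before adding dye. Residual donor or a waning effect could still mislead you, so validate that approach or an independent redox sensor. Leave a failing treatment out of the ranking until you have a validated way to measure it.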